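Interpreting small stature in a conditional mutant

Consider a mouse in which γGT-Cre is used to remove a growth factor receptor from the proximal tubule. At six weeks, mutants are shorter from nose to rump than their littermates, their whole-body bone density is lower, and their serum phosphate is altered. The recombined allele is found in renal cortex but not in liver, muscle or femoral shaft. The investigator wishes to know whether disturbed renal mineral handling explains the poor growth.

A negative femur does not clear the skeleton. Vertebrae and limbs arise from different embryonic cells, and γGT-Cre can recombine in the spine without detectably affecting long bone. Vertebral defects can then reduce length and distort projected density independently of the kidney. The investigator should assay spine separately in several mutants, inspect tails from birth, and radiograph both genotypes for wedged or fused vertebrae. Spinal excision leaves both whole-animal measures potentially confounded, although it does not prove local damage. Excision-negative limb bones, interpreted with mineral and hormone data, then provide the better evidence.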